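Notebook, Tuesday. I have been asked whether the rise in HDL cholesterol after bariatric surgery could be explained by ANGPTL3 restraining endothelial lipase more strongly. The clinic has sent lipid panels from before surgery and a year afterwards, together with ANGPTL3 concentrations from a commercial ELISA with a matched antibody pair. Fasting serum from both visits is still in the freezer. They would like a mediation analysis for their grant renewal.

My mediator has to be the ANGPTL3 that can inhibit the lipase, which means trimers. The kit's two epitopes also let it count full-length monomer, which appears to dominate serum and, judging from mutants in vitro, is inactive. I expect an overestimate of more than twofold. A constant factor would only rescale my coefficients, but surgery might change the trimer fraction. The evidence for a stable fraction comes from very few healthy people.

So I need new measurements first. I will split one N-terminal monoclonal, biotinylating half for capture and labelling half for detection. A captured monomer then has no epitope left. I will calibrate with wild-type protein checked by mass photometry.

On Superdex 200 fractions of serum, I should see one early peak. A wild-type spike should raise it, while trimerisation-defective L124A should raise essentially only the kit's signal. I must also test purified ANGPTL3/8 and correct for any bridging.

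Then I can model HDL change against trimer change, reporting total, trimer-to-total ratio and ANGPTL3/8 alongside. Even that will not establish percentage inhibition in vivo.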